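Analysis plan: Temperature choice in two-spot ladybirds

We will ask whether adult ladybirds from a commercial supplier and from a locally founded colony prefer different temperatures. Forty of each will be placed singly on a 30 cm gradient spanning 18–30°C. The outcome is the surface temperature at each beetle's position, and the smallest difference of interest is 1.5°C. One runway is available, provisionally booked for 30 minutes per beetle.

Trial length will be settled before the main comparison. In adult Canton-S fruit flies tested singly on a gradient of this length, three minutes gives about the same mean as 10–20 minutes, and preference rises through the day. Neither finding can be assumed for ladybirds. If they share the daily rise, however, all-day sessions would mix time of testing into the results. We will therefore alternate the two sources between 1 and 3 pm, adding days as required.

About 12 beetles per source will first be read at 3, 10 and 20 minutes within one trial, from varied release points. This will show whether an early reading merely catches a beetle in transit. Changes in individual readings and in the gap between sources will be judged against 1.5°C.

If both are steady, we will use three minutes. If readings drift, we will wait until they level off, extending trials as necessary. If beetles keep walking, we will average several readings. We will then apply that one rule to both sources and report their mean difference with a confidence interval.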